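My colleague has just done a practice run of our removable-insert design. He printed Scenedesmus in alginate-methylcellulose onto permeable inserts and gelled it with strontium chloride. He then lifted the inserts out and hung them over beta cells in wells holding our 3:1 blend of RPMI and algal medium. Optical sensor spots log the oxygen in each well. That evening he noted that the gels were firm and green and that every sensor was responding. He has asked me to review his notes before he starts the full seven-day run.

The inserts went from strontium to RPMI-based medium with nothing in between. Scenedesmus handled this way can die over the next few days, so green gels that evening prove little, and sitting on a membrane does not avoid the exposure.

He should set out an intermediate plate of ammonium-free TRIS-phosphate medium, deep enough to cover the gels. Each insert goes there straight after gelling, stays five full minutes and then joins the beta cells. Dunking is insufficient. Following oxygen all week in soaked and unsoaked wells will show the benefit in his apparatus.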